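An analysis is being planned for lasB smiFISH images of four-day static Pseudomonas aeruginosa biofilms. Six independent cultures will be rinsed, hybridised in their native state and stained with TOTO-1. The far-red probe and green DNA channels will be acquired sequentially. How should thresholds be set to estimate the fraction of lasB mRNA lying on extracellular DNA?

Bleed-through is the familiar threat to colocalisation, but well-separated dyes imaged sequentially largely remove it.

The calculation assumes, however, that bound and free targets are equally detectable. Association often covers the recognition site, so the bound share is undercounted. Ligands nestled in a nanoparticle's polymer coat likewise catch little protein, probably because surrounding chains screen them.

Here the screened share is exactly the RNA of interest. Its fraction will come out near zero, and lowering the threshold will only admit background.

Because extracellular DNA blocks probes from its attached mRNA, the analysis depends on a partial digestion before hybridisation. Titrate RNase-free DNase I for 30 minutes at 37°C, seeking the lowest dose that gives clear signal on continuous fibres, typically 0.05–0.1 mg/mL. Treat all six cultures alike, set thresholds using equally digested scrambled-probe controls, and report the Manders coefficient as describing accessible RNA.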